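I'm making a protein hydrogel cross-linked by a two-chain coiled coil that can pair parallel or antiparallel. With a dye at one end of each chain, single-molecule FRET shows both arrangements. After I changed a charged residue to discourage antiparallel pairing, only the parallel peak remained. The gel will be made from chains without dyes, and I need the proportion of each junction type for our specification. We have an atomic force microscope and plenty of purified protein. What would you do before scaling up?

Your priority is to measure the altered pair with and without dyes on the force microscope. End labels have different neighbors in the two arrangements and could selectively weaken antiparallel pairing. The original pair might withstand that and show both peaks, while a small extra penalty from your substitution makes one vanish. Your gel could therefore have almost no antiparallel junctions or nearly as many as the original, possibly a majority.

First, model the dyes in both arrangements and identify positions away from both contact surfaces and the substitution.

Second, give each chain a site-specific tether and a marker domain with a known unfolding pattern. Place the tethers so that one arrangement is unzipped and the other sheared, and confirm that you can detect and distinguish both. Keep only curves showing both markers. The markers must unfold before either arrangement breaks, or this filter will discard the weaker one. If that is not achievable, use another dye-free readout.

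Third, assign arrangements from complete curves, because partial unfolding can lower a strong junction's final rupture force. Verify that proportions do not depend on pulling speed and that substitutions against opposite arrangements push them in opposite directions.

Fourth, compare the original pair's proportions with its FRET histogram. Too little antiparallel signal in FRET warns that your substitution will look better than it is.

Fifth, run the essential comparison of labeled and unlabeled altered pairs, ideally beside both forms of the original. A correction from the original alone is unsafe, because the two effects may not add.

Sixth, express each antiparallel fraction f as f/(1−f). The labeled value over the unlabeled value is the dye bias. The altered value over the original value, both unlabeled, is what your substitution achieved.

Finally, put the unlabeled fraction in the specification, using relocated dyes as a cross-check. Freshly formed junctions may differ from those in an aged gel, so try longer contact times as well.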